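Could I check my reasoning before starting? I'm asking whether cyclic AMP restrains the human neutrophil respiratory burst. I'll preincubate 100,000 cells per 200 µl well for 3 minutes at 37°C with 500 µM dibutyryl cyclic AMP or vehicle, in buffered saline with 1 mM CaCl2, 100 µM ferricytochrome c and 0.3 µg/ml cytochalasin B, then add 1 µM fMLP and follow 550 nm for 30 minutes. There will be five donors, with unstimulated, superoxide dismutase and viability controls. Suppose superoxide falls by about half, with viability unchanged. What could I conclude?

If this ended in a wrong conclusion despite clean controls, I'd look first at the compound, because vehicle doesn't control for its butyrate. Dibutyryl cyclic AMP loses a butyryl group to become active, and neutrophils carry FFA2, a receptor for short-chain fatty acids. Could butyrate be the real inhibitor? I'd expect it to need hundreds of micromolar or more to halve a strong fMLP response, if it did so at all. A 1% impurity supplies roughly 5 µM, and 100,000 cells occupy only about 0.03 µl of the well, so they should hydrolyse little of the total. Most of the burst is also over within minutes, too soon for butyrate's transcriptional effects. That makes it an unlikely explanation with a fresh stock.

Next I'd ask whether the assay could distort the size of the fall. Each well contains 20 nmol of ferricytochrome c, against roughly 1 to 3 nmol of superoxide from these cells, so the detector won't run out. The analogue doesn't absorb at 550 nm and is not a plausible scavenger in competition with 100 µM cytochrome c. Superoxide dismutase establishes that the signal is superoxide.

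Three minutes is a short loading time, but incomplete entry would understate inhibition and couldn't create it. At 500 µM outside, only a small fraction needs to enter and be activated to engage protein kinase A.

So I think your reasoning holds. You could conclude that dibutyryl cyclic AMP roughly halves fMLP-stimulated superoxide release from cytochalasin B-treated human neutrophils without killing them, which supports cyclic AMP restraining this response. The experiment doesn't locate the inhibited step or show that endogenous cyclic AMP normally does the same. A sodium butyrate well or a second way of raising cyclic AMP would strengthen the attribution, but I'd expect both to confirm your reading.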